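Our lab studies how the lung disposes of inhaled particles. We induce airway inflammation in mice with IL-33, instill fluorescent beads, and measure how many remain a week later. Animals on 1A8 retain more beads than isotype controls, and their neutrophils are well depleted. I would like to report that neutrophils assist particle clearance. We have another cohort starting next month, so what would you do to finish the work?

Compare absolute lung eosinophil numbers between your groups, using Siglec-F, CD11b and low CD11c to find them regardless of Ly6G. IL-33 provokes type 2 inflammation, in which eosinophils may carry Ly6G and be cleared by 1A8, so your mice could be missing two cell types. Stable numbers would support your interpretation. If numbers are lower, test anti-CCR3 against its own isotype, making sure it preserves neutrophils and depletes eosinophils no less thoroughly. Normal bead clearance in that arm favors neutrophils, while impaired clearance leaves their role unsettled.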